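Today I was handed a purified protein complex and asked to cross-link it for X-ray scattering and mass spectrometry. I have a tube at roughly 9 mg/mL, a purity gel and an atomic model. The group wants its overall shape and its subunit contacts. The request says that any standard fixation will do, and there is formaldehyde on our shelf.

A rushed answer could make this complex too large and too heavy. If I borrow the 1% recipe for cells, aggregates may form inside 10 minutes, yet most cross-links could still fit the model and falsely reassure me.

So I will order BS³, since 1-10 mM should leave the scattering practically untouched for up to an hour. I need it freshly dissolved in amine-free buffer around pH 7.4. My pilot will bracket 30 minutes at 1 mM, with each aliquot quenched in 20-50 mM Tris, pH 8. I want the earliest point showing enough linkage on a denaturing gel.

If I am forced to use formaldehyde, I will allow 0.1% for 10-20 minutes, quench in 500 mM Tris, pH 8, and accept severalfold fewer links.

These windows are known for few proteins, so I must save untreated material. After background subtraction, any gain over that control below about 0.5 nm⁻¹, or any smearing of oscillations, rules a condition out. Even a perfect overlay tells me only that the overall shape survived.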